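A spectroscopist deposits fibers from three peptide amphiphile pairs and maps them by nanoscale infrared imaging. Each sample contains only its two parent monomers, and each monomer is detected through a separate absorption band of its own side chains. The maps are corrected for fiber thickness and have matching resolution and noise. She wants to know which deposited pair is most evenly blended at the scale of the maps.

Absorption scales with the amount of each monomer, so calibrated signals give the local composition x = A/(A + B). Even blending holds x constant, while blocks make it fluctuate. Its variance along a fiber therefore measures patchiness.

When signals come from attached Cy3 and Cy5, the labels can alter assembly, which calls for swapping dyes and ranking with unlabeled material. Here the signals belong to the monomers themselves, so no label contribution exists. Calculate the variance per fiber at matched overall composition, compare independent preparations, and rank the lowest as most even.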